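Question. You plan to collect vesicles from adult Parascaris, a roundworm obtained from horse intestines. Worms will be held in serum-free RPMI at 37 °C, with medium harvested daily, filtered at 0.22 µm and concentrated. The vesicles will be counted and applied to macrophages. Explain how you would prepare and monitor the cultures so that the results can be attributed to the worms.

Model answer. Attribution requires showing that a whole class of things, gut microbes, is absent. Detectors usually depend on one feature, so variants without it produce false negatives. An antiserum against a plain peptide, for instance, can miss a protein's fatty acid-bearing form, possibly because its binding site is masked.

The customary checks here, plating and endotoxin measurement, both overlook mycoplasma. In Ascaris cultures it can survive washing with penicillin, streptomycin and amphotericin B, pass filters and co-purify with vesicles. Parascaris should be suspected of the same, which could add particles and immune stimulation wrongly assigned to the worm.

I would therefore combine those three drugs with ciprofloxacin, using 10 µg/mL in repeated warm saline washes and 5 µg/mL for the entire culture. Every day's harvest would have to pass mycoplasma PCR and plating before pooling. Because the regimen rests on limited experience in another species, I would first run cultures with and without ciprofloxacin, comparing mycoplasma status, motility and vesicle activity.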